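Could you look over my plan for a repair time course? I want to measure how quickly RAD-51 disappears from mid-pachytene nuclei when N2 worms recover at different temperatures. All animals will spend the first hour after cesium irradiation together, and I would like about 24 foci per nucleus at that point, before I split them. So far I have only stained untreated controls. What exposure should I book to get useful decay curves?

The usual calculation divides the target by roughly two breaks per nucleus per Gy, but it overpredicts induced foci about threefold. It suggests about 12 Gy, which would start your curves near 13 foci and leave little signal above background.

At one hour, expect about 0.7 extra foci per Gy, with totals near 12 at 10 Gy and 25 at 30 Gy. Your estimate is therefore (24 − 5) / 0.7, or about 27 Gy. Findings differ between laboratories, so test this first.

Irradiate adults 22 to 24 hours after L4 at 0, 10, 20, 30 and 45 Gy, and fix an hour later. Count foci in deconvolved three-dimensional stacks from at least six gonads per dose across two biological replicates, skipping apoptotic nuclei. Interpolate to 24 foci and confirm that dose in a fresh batch. Measure each later time point directly, since the formula only covers one hour.

Don't jump to 60 Gy for extra signal. That changes where foci sit on chromosomes, so you would be following a less normal set of intermediates.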